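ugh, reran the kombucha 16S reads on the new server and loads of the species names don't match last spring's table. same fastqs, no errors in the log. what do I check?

Check the reference database version first, as the new server probably has a different release. Lactobacillus was split in 2020, and many Gluconacetobacter species moved to Komagataeibacter, so kombucha tables are especially prone to renaming.

The quickest test is to compare the ASV sequences and counts between runs, ignoring names. If they match, only classification changed, so compare the database, classifier and confidence cutoff, and look up a few mismatches in LPSN for synonyms. If they differ, compare software versions, primer trimming and denoising settings.

To reproduce spring's table, copy over the old database and environment. If those are gone, classify both runs against one current database and record its version. Where calls flip between close acetic acid bacteria, report the genus, since short 16S reads often can't separate them.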